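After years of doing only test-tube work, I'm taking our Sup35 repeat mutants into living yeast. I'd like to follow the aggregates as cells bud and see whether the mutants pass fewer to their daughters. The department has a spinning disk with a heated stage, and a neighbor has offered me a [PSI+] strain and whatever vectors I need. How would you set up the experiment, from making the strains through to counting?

I'd make each mutant the cell's only Sup35, since wild-type protein can mask transmission defects. A co-expressed tagged NM fragment can sometimes hide changes in aggregate size too, even with the matching mutation.

1. Replace native SUP35 with full-length wild-type or mutant versions carrying monomeric GFP between the N and M domains. Sup35 is essential, so use two-step replacement or a plasmid shuffle. Keep the native promoter, because overexpression alters aggregation.
2. Verify three independent clones each, checking expression and, in an ade1-14 background, white or pink color on quarter-strength YPD. Check on a semi-denaturing agarose gel that tagging preserves any size difference between untagged wild-type and mutant aggregates. Make prion-free controls by passaging on 3 mM guanidine hydrochloride. If a mutant loses the prion immediately, keep a repressible wild-type copy and switch it off before imaging.
3. Grow to mid-log phase in synthetic medium with extra adenine to suppress autofluorescence, and mount on concanavalin A-coated glass at 30°C.
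4. With a 100x oil objective, take whole-cell stacks at 0.4 micron spacing every five minutes for three hours. Keep the laser low enough that doubling time stays normal.
5. At cytokinesis, ideally marked with Myo1-mCherry, score the daughter's share of foci and fluorescence, corrected for volume. Count about 50 divisions per clone blind, treating clones as replicates.

Many heritable seeds are too small to resolve, so confirm differences genetically in the untagged strains. Separate mothers and daughters by micromanipulation onto guanidine plates, then replate each whole colony without guanidine. The number of [PSI+] colonies estimates the seeds in each founding cell.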